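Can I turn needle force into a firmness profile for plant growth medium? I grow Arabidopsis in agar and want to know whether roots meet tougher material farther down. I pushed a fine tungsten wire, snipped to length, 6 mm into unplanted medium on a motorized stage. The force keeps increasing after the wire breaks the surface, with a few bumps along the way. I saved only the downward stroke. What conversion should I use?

Don't convert it yet, because perfectly uniform gel can give that curve. A snipped wire may be blunt enough to create branching, conical cracks while squashing gel in front of it. The resulting slope can be dozens of times that of a thin, sharp tip opening a straight crack. Friction also accumulates along the buried wire, and even a sharp probe's force can grow severalfold over your depth.

Start by seeing what the tip does. Put DiI (2 mg/mL in ethanol) at the entry site and film from the side, remembering that the stain trails by seconds. Compare your wire with a thin, sharpened one, looking for cones versus a single narrow track.

Then save the upward stroke as well. Considerable resistance on the way out points to friction or sticking. You can also lubricate the wire, but film that too, in case the fracture pattern changes. Consider a firmness gradient only after addressing both effects.

Evidence for wires is preliminary and labs don't all agree, so try this first in agar you know is uniform.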